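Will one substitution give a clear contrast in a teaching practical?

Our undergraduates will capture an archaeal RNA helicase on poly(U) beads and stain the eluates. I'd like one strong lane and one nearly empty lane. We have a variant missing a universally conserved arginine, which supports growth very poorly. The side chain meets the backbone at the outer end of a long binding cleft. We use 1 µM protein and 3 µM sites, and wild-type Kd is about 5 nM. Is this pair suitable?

Your students may well see two strong lanes. A residue can be vital for growth while contributing little to retention on beads, because a long cleft grips RNA at many points.

You are also working far above Kd. Add protein (P), sites (R) and Kd to get S, then compute the bound fraction as [S − sqrt(S² − 4PR)] / (2P). Your wild type comes out above 99%, and a variant at 50 nM comes out near 98%. Nobody will see that difference by eye. Washing could separate them, but an almost empty lane requires most complexes to fall apart during the rinses, and you have no reason yet to expect that.

For a clear contrast, try removing several contacts or a buried one, and confirm that the protein still folds. Beads without RNA make a simpler negative lane.

Reports on single substitutions are inconsistent, so do a dry run with the class protocol before printing the handout. If the lanes match, a gel shift with trace RNA and serially diluted protein can show whether the affinities differ.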